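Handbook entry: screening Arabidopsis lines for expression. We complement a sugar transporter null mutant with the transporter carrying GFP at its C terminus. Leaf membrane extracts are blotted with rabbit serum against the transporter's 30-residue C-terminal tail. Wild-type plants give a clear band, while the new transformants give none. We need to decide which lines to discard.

1. Keep the lines for now. Fusing GFP to the tail can abolish serum binding, even after denaturation and with every residue present.
2. Probe a duplicate blot with anti-GFP, including wild type to identify background bands. This detection does not depend on the tail.
3. Look for the transporter's apparent mass plus 27 kDa. That band establishes expression despite the serum's blank. Without it, expression remains unconfirmed.
4. Screen only with an antibody shown to detect the fusion, because how often tail sera fail is unknown.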